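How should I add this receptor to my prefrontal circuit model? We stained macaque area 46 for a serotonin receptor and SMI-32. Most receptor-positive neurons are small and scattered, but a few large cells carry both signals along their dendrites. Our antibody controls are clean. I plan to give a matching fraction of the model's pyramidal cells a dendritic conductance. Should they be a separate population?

First establish that those cells are pyramidal. SMI-32 also labels some large multipolar neurons, probably interneurons, which could explain all your overlap despite clean controls. Your model might then assign an inhibitory cell's conductance to excitatory cells.

Trace the dendrites to their somata in confocal stacks, requiring a pyramidal soma and a dominant apical dendrite pointing toward the pia. Then co-stain the same area for the receptor and neurogranin, keeping the receptor protocol unchanged. Add the population only if both checks support it. Until then, even "putatively pyramidal" claims too much.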